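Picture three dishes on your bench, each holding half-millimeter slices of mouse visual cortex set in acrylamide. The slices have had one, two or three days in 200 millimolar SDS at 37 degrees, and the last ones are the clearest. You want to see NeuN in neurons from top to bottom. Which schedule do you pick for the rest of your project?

Your eyes vote for three days, but the antibody will probably favor one or two. By day three, labeling typically reaches less deeply, we think because detergent injures the epitopes. Not every lab finds this, so measure it yourselves. Stain all three dishes for twenty hours and image them identically. At each depth, subtract average background from average intensity in the labeled cells. Where does that fall to half its maximum? Pick the schedule that pushes that point deepest while the cells stay bright, and ask again for every new antibody.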